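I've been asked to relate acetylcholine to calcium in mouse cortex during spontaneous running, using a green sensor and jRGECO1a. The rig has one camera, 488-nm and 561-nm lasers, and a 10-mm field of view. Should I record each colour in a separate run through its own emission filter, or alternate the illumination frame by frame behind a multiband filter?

Alternating leaves the detector open to both colours, and anything unexpectedly glowing gets counted as target. Supposedly dark enzyme probes mislead that way on unwashed tissue, where their residual glow passes for activation.

For green light to spoil my red frames, something must excite the green sensor during them. A phosphor-converted 565-nm LED can, because its secondary peak near 425 nm may get through the excitation filter. But my source is a 561-nm laser. It has no such peak, so an extra longpass would have nothing to remove.

Separate runs would sacrifice the moment-to-moment comparison I need. I'll alternate the lasers behind the multiband filter, with the ordinary calibration for red fluorescence in the green frames.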